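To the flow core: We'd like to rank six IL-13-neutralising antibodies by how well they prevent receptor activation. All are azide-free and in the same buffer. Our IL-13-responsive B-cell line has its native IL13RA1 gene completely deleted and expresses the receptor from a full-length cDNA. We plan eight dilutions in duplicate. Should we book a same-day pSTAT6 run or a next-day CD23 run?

Preservative effects are the usual concern in antibody titrations, but your matched, azide-free buffer disposes of that.

You would be reading a very early event, which can overstate a response if something uncouples it from the later steps. In donor B cells, variable amounts of a truncated IL-13Rα1 do just that, allowing pSTAT6 while restraining gene induction. That is why we rank donors on next-day CD23 against a parallel untreated culture.

For this to happen, the cells must be able to make the truncated receptor. It comes from an alternative transcript of the native gene, which your line lacks, and your cDNA supplies the full-length form. Book the same-day run, fix at 30 minutes, and rank the antibodies by the concentration that halves the pSTAT6 response.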